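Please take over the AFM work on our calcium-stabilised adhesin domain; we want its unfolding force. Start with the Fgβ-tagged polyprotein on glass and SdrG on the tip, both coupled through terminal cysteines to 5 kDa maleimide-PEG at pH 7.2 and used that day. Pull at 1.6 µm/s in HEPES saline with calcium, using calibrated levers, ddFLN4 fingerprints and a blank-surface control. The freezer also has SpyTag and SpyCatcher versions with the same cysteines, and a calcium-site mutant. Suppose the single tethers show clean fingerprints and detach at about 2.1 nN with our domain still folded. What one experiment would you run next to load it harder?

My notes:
Detachment at 2.1 nN with the domain folded would tell me that something else in the chain gives way first. The ddFLN4 fingerprints and blank surface argue against nonspecific sticking, and calibration error cannot explain a missing unfolding step. That force is about what I expect from SdrG and Fgβ at this speed, so the handle is the leading suspect, although the trace doesn't identify the bond that broke.

Pulling faster is cheap, but it raises the domain's unfolding force along with the handle's rupture force, and I have no reason to expect their order to reverse. The calcium-site mutant might well unfold within reach. That would give me the strength of a weakened domain, though, and we want the calcium-loaded one.

The Spy pair is tempting because it replaces the handle with an isopeptide bond. Yet those versions hang from the same cysteines, through the same maleimide-PEG. Coupled at pH 7.2 and used that day, most anchors will still be closed-ring thiosuccinimides, which can fail under load in this range or below it. Being covalent doesn't guarantee that they outlast an exceptionally strong handle. A straight swap could return much the same ceiling, and I would have spent the experiment without loading the domain any harder. Hydrolysing the ring gives a more stable linkage and needs only a mildly alkaline incubation after coupling. Doing that with SdrG alone would leave the probable weakest link in place.

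So I would run the SpyTag and SpyCatcher versions with ring-opened anchors on both tip and glass, holding them near pH 8.5 overnight before returning to calcium HEPES saline and pulling at 1.6 µm/s. I'll prepare several levers, since each covalent tether uses up a tip molecule, and accept only traces with intact fingerprints. I think higher loads are more likely than not, but unfolding is less certain, because the surface attachment chemistry may fail next. In that case I report a lower bound at this loading rate.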